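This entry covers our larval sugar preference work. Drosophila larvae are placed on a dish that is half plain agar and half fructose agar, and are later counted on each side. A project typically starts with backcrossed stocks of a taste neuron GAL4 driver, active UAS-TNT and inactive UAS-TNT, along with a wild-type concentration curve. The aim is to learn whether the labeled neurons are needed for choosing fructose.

1. Cross both TNT stocks to the driver and, separately, to the background strain. Active TNT alone can apparently reduce odor attraction despite backcrossing, which inactive TNT cannot reveal. Whether taste suffers too needs checking.
2. Pilot the three controls and fix the lowest fructose concentration that all prefer strongly and equally, because the wild-type curve may not describe the active strain.
3. Test all four genotypes together. Require silenced larvae to differ from both driver with inactive TNT and active TNT alone, since otherwise the strain could explain the loss.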